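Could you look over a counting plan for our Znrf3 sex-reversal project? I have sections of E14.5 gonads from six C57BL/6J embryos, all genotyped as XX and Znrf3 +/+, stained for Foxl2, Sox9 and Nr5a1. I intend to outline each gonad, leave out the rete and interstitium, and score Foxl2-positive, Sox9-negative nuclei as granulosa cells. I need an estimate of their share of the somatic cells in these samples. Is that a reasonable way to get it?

Go ahead with the count as you have planned it. Set thresholds from a negative control, and sample both poles and the centre at regular intervals. For each gonad, calculate 100 × Foxl2-positive, Sox9-negative cells outside the rete and interstitium / gonadal somatic cells. Define the denominator identically throughout, and treat each embryo as one replicate.

This scoring rule becomes misleading in sex-reversing XY gonads, such as those lacking Znrf3. There, supporting-like cells multiply, take on ovarian expression including Foxl2, and appear to spread into the poles, so trimming away the rete leaves them in the granulosa tally. Such samples need a Pax8 co-stain sensitive to weak signal, and the count stays provisional until single-cell RNA sequencing confirms it.

Your embryos, however, are XX with two normal copies of Znrf3. These are ordinary fetal ovaries, in which supporting-like cells are a small population concentrated near the rete, and your outline already excludes that region. The stains you have will serve for this estimate. State your markers and exclusions when you report it.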